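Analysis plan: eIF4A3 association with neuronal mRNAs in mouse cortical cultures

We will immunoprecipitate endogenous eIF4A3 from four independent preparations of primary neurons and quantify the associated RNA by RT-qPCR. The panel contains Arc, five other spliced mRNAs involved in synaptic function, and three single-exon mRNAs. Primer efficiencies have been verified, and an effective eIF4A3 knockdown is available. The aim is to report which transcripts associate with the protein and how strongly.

Background. Every preparation will be divided into input, eIF4A3 IP, and an IP with an equal amount of matched IgG. Single-exon mRNAs will be analyzed as a potentially weakly bound class, with no-RT controls. They will not set the baseline, because human eIF4A3 and Casc3 crosslink to such RNAs, and a reference enriched twofold would roughly halve every estimate.

Primary outcome. Recovery will be 100 × f × 2^(Cq_input − Cq_IP), where f is the ratio of input volume to lysate volume per IP. Enrichment will be eIF4A3 recovery divided by IgG recovery for that same amplicon. We will tabulate both recoveries and summarize log enrichment across preparations.

Low signals. IgG values below the quantification limit will be replaced by that limit, making enrichment a lower bound. Transcripts will be ranked by percent input.

Validation. Evidence on individual intronless RNAs is inconsistent, and the bias may be negligible in mouse neurons. A transcript will be designated negative only if its recovery is close to IgG and unaffected by confirmed knockdown.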